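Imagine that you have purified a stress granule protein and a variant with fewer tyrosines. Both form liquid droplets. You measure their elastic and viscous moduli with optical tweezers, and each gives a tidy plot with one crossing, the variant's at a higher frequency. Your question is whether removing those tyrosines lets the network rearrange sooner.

You'll want to invert those crossing frequencies, but you could be comparing different motions. Give fast conformational motion more than about a quarter of the network mode's viscosity, and the crossing follows it instead. Your estimate may be several times too short, even beyond tenfold, and the proteins can swap places.

So fit two Maxwell modes to both curves at once. Each mode, with viscosity η and time τ, adds ηω/[1 + (ωτ)²] to G″, and that same term times ωτ to G′. Use radians per second, and compare the proteins' slower times.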